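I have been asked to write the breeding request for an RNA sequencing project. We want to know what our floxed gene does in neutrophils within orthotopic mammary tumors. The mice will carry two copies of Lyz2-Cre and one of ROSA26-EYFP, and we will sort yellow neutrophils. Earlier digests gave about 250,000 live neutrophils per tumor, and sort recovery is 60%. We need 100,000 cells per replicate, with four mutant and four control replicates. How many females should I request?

A yellow cell appears when Cre removes the reporter's stop cassette and enough EYFP accumulates to detect. That happens in most healthy blood neutrophils, but in a mammary tumor I should expect only about a fifth, even with two Cre copies. Nobody knows whether the rest are too immature to have recombined or simply fluoresce poorly.

That fraction dominates my request. Yield is live targets × labeled fraction × recovery, so I get 250,000 × 0.2 × 0.6 = 30,000 cells per mouse. Dividing 100,000 by that and rounding up gives four mice per replicate, or 32 altogether. Borrowing 0.7 from blood would have suggested eight mice and left every sample badly short.

The 32 is provisional, because the estimate rests on one model and other labs' experience varies. I will request pilot animals of both genotypes and harvest at our planned endpoint. I will gate neutrophils by surface markers, measure their EYFP fraction against a Cre-negative tumor-bearing mouse, and redo the arithmetic.

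I will take blood and lung from those same animals. Lung neutrophils should label better, and nearly uniform EYFP in alveolar macrophages would show that the driver and reporter work.

Next I will sort positive and negative tumor neutrophils and test their DNA for reporter recombination, to separate unrecombined cells from dim ones. Our floxed gene needs its own assay, since loci recombine at different rates.

For sequencing, I will compare positive cells from mutants and controls matched for Cre and reporter copies. They may be an unrepresentative minority, so describing all tumor neutrophils would require a sort on surface markers alone.

Finally, tumor monocytes, macrophages and CD11b+ dendritic cells are probably better targeted, at around half. If neutrophil abundance changes, those cells could be responsible, which I would test by depletion or adoptive transfer.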